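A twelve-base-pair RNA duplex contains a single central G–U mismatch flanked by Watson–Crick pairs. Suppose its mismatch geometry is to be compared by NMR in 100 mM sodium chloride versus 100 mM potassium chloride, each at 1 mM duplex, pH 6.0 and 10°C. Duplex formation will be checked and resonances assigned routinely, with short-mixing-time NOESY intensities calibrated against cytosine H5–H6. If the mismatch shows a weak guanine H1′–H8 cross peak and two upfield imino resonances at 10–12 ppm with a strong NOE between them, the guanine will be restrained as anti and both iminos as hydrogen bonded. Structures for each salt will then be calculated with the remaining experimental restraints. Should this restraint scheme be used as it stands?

The concern with these restraints is that they could impose the same geometry in both salts, so each needs independent support from the spectra.

The glycosidic assignment relies on a large distance contrast. A syn guanine places H1′ about 2.5 Å from H8, giving a peak comparable to cytosine H5–H6, whereas the anti distance of about 3.7 Å gives roughly a tenth of that intensity. Short mixing times limit spin diffusion, which would in any case tend to strengthen the weak peak. Anti is therefore well supported.

The iminos deserve more thought, because shifts of 10–12 ppm can also belong to unpaired bases, and an NOE establishes proximity rather than bonding. In a G–U wobble, however, both iminos donate to carbonyl oxygens, guanine H1 to uracil O2 and uracil H3 to guanine O6. This explains the upfield shifts and puts the protons close enough for a strong NOE. An alternative with one imino exposed to water would be expected to weaken that resonance and its cross peak through exchange. Unusual sheltered arrangements are credible in loops or tandem mismatches, but this is a single pair stacked between Watson–Crick neighbours, exactly where the wobble signature applies.

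The conditions do not undermine that reading. Neither base changes protonation appreciably at pH 6.0, and the low temperature slows imino exchange. A competing hairpin or potassium-favoured quadruplex is addressed by the duplex check and assignments.

Could the restraints still hide a salt effect? Substantial opening or a flip to syn would alter the diagnostic peaks, so that sample would not qualify for them. Subtler changes in stacking or twist remain free to follow the other restraints, within their precision.

The scheme should be used as it stands in each salt that shows the stated pattern.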